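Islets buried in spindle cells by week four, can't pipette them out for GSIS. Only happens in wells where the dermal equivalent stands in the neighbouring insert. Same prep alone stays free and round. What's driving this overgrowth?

Suspect fibroblasts from the dermal equivalent. Within about three weeks, they can reach a neighbouring standing insert and bury its contents, even with 0.4 µm membranes. This may not happen everywhere, so check. Soluble factors could also be expanding stellate cells and fibroblasts carried in with your islets.

1. Test the spindle cells for a dermal donor marker (species, sex or genotype), or repeat with stably labelled fibroblasts. Give islets filtered dermal conditioned medium, and separately stand an empty insert beside a dermal equivalent. Overgrowth in the first means resident stroma, while cells in the second mean escape. A clean blank doesn't exclude it.
2. For escape, lower the medium, try hanging inserts or fresh plates at each feed, and recheck. Otherwise use conditioned medium.
3. For resident stroma, handpick clean islets, reduce serum or substitute BSA, and move them to fresh low-attachment surfaces twice weekly.

If overgrowth persists, run GSIS by week two. For the buried islets, try GSIS in place with extra washes, normalising to insulin content because spindle cells inflate DNA.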